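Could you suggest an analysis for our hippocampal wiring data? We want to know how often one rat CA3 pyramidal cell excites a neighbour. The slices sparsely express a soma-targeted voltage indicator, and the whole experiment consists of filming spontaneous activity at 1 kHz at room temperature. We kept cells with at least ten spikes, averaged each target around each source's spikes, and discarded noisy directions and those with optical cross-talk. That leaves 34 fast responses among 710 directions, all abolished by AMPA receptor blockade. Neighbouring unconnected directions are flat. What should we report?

Report the straightforward proportion, 34/710, which is about 4.8% per ordered pair.

A CA3 connection rate needs extra scrutiny when it comes from patch pipettes filled with ATP and GTP. Those nucleotides may leak onto the tissue during the approach and silence synapses before anyone records them. Your measurements were made entirely with light, so no internal solution reached the slice, and you have no need for a comparison of pipette solutions.

I would finish the analysis in three steps.

1. Check in your table that each discarded direction was dropped from both the response count and the total.
2. Draw animals with replacement a few thousand times, recalculate the pooled proportion each time, and take the 2.5th and 97.5th percentiles as your interval.
3. Show example averages, scaled to each target's own spike height, beside the blockade traces and the flat neighbours.

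Describe the result as connectivity among spontaneously active cells at room temperature, and give the animals' ages. Mention that imaging misses weak responses. With that description, your estimate is ready to write up.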